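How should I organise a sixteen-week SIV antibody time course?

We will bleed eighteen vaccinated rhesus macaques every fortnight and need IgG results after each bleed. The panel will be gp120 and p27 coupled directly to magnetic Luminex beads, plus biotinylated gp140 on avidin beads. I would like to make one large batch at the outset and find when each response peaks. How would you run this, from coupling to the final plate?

A time course run straight from a refrigerated stock could put the peaks in the wrong place. Over weeks at 4°C, these beads can gain signal for one antigen and lose it for another with no change in antibody, and your biotinylated gp140 deserves the closest watch. A plate-wide normalisation won't rescue you, because the shifts differ by antigen.

Try single-use frozen aliquots first. Both of your attachment formats tolerate 24 hours at −80°C and one thaw, but the longer-term benefit needs confirming, so build that into the schedule.

1. Directly after coupling, block and resuspend in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You don't need glycerol.
2. Split the batch right then. Freeze enough one-plate aliquots at −80°C for the study, plus spares, and refrigerate the remainder. Both portions should include gp120, your likely robust antigen, and the gp140. Never refreeze leftovers.
3. After 24 hours, test both portions on a single plate with a triplicate titration of just-thawed control serum. If they differ by more than the replicates do, suspect freeze-thaw damage.
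4. Between weeks four and six, repeat that plate with a small, newly coupled batch as a third arm. Reserve antigen for this now, since it is your reference for how unstored beads read.
5. Judge each antigen separately. A gap that has opened since day one means storage matters, and the portion that departs from the new beads is the one that shifted. Agreement among all three means refrigeration was adequate so far, and any drift should be sought in the sera or detection reagents.
6. Plot each antigen's control signal at every bleed, looking for upward as well as downward movement.

Sixteen weeks exceeds the one-month working limit at 4°C but fits the six-month one at −80°C. If the frozen aliquots hold up better, use them for the entire time course.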